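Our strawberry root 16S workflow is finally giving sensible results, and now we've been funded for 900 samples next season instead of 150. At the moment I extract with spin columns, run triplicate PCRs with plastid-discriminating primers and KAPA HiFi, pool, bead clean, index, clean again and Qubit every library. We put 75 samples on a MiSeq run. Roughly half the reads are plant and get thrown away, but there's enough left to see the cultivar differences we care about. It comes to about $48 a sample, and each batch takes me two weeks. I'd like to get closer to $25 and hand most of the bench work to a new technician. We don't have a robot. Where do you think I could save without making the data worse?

I'd cut handling first, which also simplifies training.

1. Run one 25 µl PCR per sample, since triplicates add little.
2. Replace the first cleanup with a roughly tenfold dilution, provided dimers are minimal.
3. Normalise using plate-reader PicoGreen or normalisation plates, then bead clean and Qubit only the pool.
4. Move to your extraction kit's 96-well version, keeping the same bead beating.
5. If the plant reads are mostly plastid, keep KAPA but order the discriminating primer with a phosphorothioate bond between its last two bases. Proofreading can otherwise remove the 3′ mismatch that excludes plastids. This doesn't always happen, so check that plastid reads fall.
6. Try 150 samples per run with unique dual indexes, if the resulting bacterial depth preserves the cultivar differences.

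That makes $25 plausible, though an outsourced NextSeq 2×300 quote may beat your MiSeq costs. I'd skip PNA blockers unless depth becomes limiting.

Before the season, have the technician compare both workflows on 24 samples. Then randomise cultivars across plates, each carrying blanks and a reference sample.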